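A cell biologist would naturally assume that a fluorescent cell cycle marker simply tells the time. But one such marker, a tagged histone, can slow the proliferation of human U2OS cells, possibly because extra histone disrupts DNA packaging. You would need unlabelled cells beside them to notice.

A botanist might be just as trusting of the brief light pulses used to gauge photosynthesis. Deliver them too often to plants in bright, cold conditions, and they can produce what looks like chilling injury, perhaps by swamping electron carriers. In each case, observing is also a treatment.

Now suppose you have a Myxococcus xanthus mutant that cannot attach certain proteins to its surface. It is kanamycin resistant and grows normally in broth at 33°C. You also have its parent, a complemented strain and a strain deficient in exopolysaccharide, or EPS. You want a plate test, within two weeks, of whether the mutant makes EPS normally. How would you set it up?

Any indicator you pour into the agar will accompany these cells through days of growth, and may affect how much they grow. The customary choice, Congo red, is your histone tag or your light pulse. The altered surface, like the cold, may make a bearable exposure harmful. You would see a feeble, pale spot and announce an EPS defect.

Here is the fact you need. At the usual 20 to 30 µg/mL, Congo red can inhibit envelope mutants that have normal EPS. Rescue by complementation won't separate the explanations, because dye resistance comes back too. So plate tenfold dilutions with and without Congo red, three replicates each, and compare plating efficiencies. Then spot all four strains on two sets of 0.5% agar plates, one with 50 µg/mL calcofluor white and one with 20 µg/mL trypan blue. Check that your negative control stains poorly, and call EPS reduced only if the mutant grows comparably yet takes up less of several stains.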